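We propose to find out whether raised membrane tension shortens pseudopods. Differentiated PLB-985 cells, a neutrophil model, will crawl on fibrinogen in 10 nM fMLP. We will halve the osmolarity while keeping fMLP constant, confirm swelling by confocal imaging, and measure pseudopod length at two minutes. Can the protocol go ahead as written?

The only check on the treatment measures size, whereas the hypothesis concerns force. These can part company whenever a wrinkled boundary is free to smooth out.

Even doubled volume needs only about 60% more surface, against a neutrophil's reserve of roughly 100%. You might thus blame shorter pseudopods on tension that never increased.

Such cells can swell markedly without a detectable change in tether force, probably by spending their wrinkles. Not every laboratory finds this, so check yours.

1. Record tether force in each cell before dilution and at two minutes, with isotonic exchanges as controls.
2. Choose the smallest rise that matters, and collect enough pairs for the confidence interval to exclude it if nothing changes.
3. If force is unchanged, dilute further, confirming that cells stay intact.
4. Attribute pseudopod changes to tension only where you measured a rise.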